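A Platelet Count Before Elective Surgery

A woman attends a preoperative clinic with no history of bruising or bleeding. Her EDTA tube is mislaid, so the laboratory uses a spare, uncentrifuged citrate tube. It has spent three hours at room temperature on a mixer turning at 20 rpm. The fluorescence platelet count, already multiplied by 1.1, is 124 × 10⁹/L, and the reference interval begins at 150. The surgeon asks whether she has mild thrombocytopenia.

The answer depends chiefly on how the tube spent those three hours. Slow, continuous mixing encourages platelets to form aggregates, which remove them from the count even in fluorescence mode. A resting citrate tube loses roughly 15% in that time, whereas a rotating one loses about twice as much. The customary allowance of 10–20% therefore undercorrects.

The fresh count is estimated by dividing the result by the fraction remaining. Here, 124 / (1 − 0.30) is approximately 177 × 10⁹/L, so her count is probably normal. The laboratory should report 124, explain the handling, and identify 177 as a rough estimate, since losses differ between patients and may differ between instruments. A smear reported as free of clumps does not settle the matter, because small aggregates can fall below the reporting criterion.

A new specimen, analyzed without delay, should guide surgery. EDTA is preferred unless it clumps her platelets, and its count scarcely changes with mixing. Magnesium sulfate tolerates a delay only when left upright and undisturbed. Rotated for three hours, it also loses around a third.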